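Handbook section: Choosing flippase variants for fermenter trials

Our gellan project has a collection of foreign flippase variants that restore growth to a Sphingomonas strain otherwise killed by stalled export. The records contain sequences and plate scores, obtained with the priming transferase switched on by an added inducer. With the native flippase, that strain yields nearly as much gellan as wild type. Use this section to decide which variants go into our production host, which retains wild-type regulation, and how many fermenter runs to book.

Records like these come from a selection in which an artificial promoter sets entry into the pathway, and any flippase good enough to keep those cells alive scores as a hit. Survival can be harder in the production host. The nearly normal gellan yield does not tell you how much harder, because it was measured with an efficient flippase. Base bookings on steps 3 to 5, which matter most.

1. Drop survivors that make no gellan, and retransform the other alleles. Shutting down the pathway also saves cells, and retransformation ties rescue to the allele under selection conditions.
2. Measure gellan per cell mass against both wild type and the selection strain with the native flippase. Inspect colony size and cell shape. Low yield can expose a marginal variant that looks convincing on plates.
3. Prepare a host with native control of the priming transferase and an inducible native flippase at a separate site. Keep it induced while inserting each variant at the original flippase locus, preserving the promoter and ribosome-binding site. This protection prevents construction from selecting suppressors.
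4. Plate a dilution series of every variant with and without inducer, since a sample cannot vouch for the collection. Include the native flippase as the positive control and the unmutated foreign one as the negative. Divide uninduced counts by induced counts, and look for ratios and colony sizes approaching the positive control.
5. Delete the inducible copy from those that pass, and confirm growth and gellan production. Leaky expression could otherwise account for their success.
6. Record results for each background separately, and book runs only for strains that clear step 5.

Allow for losing more than half the candidates. Evidence on transfer rates is too narrow to supply a conversion factor, and variants with normal yield and shape may do better. Your own plates will give the number.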